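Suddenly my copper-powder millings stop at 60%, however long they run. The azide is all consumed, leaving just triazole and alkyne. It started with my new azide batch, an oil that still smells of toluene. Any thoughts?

Your new azide probably contains enough toluene that you're weighing out only about 0.6 equivalents. It runs out cleanly and leaves alkyne, so longer milling can't help.

Take a proton NMR of the oil with a weighed standard such as 1,3,5-trimethoxybenzene. Toluene's methyl appears at 2.36 ppm in deuterochloroform, and with a 1:1 charge it would take about 40% by weight to explain everything.

- If toluene accounts for the gap, correct the charge for the assay, which means roughly 1.7 times as much oil. This is the safest fix for a small or volatile azide.
- If the extra solvent makes a slurry, strip a small portion at room temperature behind a shield and assay it again. Only do this with a heavy, stable azide, and leave nitrogen-rich ones diluted.
- If there's too little toluene to explain it, look for leftover precursor or other impurities and repurify.

For a quick confirmation, add another 0.7 times the original weight of oil to a stalled run and mill again. It should go nearly to completion, which rescues that material too.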